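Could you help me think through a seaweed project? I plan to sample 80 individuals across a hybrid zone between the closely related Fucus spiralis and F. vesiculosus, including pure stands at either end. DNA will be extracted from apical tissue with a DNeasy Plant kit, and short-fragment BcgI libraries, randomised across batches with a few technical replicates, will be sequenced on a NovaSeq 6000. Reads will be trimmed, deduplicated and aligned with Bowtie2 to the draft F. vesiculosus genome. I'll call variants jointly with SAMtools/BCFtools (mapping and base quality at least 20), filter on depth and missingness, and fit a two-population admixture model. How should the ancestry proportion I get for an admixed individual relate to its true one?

A DNA molecule in a Fucus apex keeps its sequence through collection, transport and extraction. It may break, but BcgI tags are only about 36 bases long, and damage should affect both parental copies alike.

The copies could first be treated differently at alignment, where an F. spiralis tag meets the other species' genome. Shifting ancestry appreciably would require losing a substantial share of its alleles. At a rough divergence of 1% or less, however, most variable tags carry a single mismatch, which Bowtie2 usually tolerates. Tags that fail consistently, or lack the restriction site, are missing from pure F. spiralis and tend to be filtered out. The pure stands also pass through the same pipeline, anchoring both ends of the ancestry scale.

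Deduplication deserves a brief check because independent molecules from one locus share the same ends. Removing duplicates before alignment normally relies on degenerate adaptor tags in this library type, which preserves real depth. Sequence identity alone should not be used.

The estimated proportion should therefore track true genome-wide ancestry closely, probably within a few percentage points as a rough guide. An F1 should fall near 0.5 and first backcrosses around 0.25 or 0.75, with any pull towards F. vesiculosus too small to change the interpretation.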